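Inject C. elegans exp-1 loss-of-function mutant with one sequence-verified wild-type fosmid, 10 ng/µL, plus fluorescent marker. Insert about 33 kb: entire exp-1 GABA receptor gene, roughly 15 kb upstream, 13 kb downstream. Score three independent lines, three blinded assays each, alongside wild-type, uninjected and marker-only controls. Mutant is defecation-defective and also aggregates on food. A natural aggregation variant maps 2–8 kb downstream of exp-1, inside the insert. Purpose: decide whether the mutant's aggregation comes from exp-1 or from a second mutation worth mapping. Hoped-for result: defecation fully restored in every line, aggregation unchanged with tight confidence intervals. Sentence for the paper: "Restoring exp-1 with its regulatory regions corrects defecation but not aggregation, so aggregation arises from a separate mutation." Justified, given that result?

For that sentence to hold, the fosmid has to restore exp-1 wherever it might affect aggregation, at roughly the right level. The sequence is verified, the marker is controlled, and blinded scoring with tight intervals would rule out a sizeable rescue hidden by noise. Restored defecation would show that the array makes working receptor.

But where does it show that? Expulsion depends on EXP-1 in enteric muscle, whereas aggregation would presumably depend on neurons, which may use different enhancers. So your positive control vouches for one tissue, and your conclusion rests on another.

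Does all that flanking DNA close the gap? It's generous, but calling it "its regulatory regions" assumes that nothing essential lies outside. Having the natural variant inside sounds reassuring, yet that only locates one potentially relevant site. If it acts through exp-1, it actually suggests that aggregation is sensitive to how this gene is regulated. And an injected fosmid forms a multicopy array, inherited mosaically and outside its normal chromatin, so the relevant neurons could get too little receptor or too much. Three lines help with accidents of array formation, but all three could share those shortcomings.

That leaves a second mutation and inadequate neuronal rescue predicting the same result. To separate them, you need exp-1 restored at its own locus with the rest of the background intact.

So no, the sentence wouldn't be justified. I'd write, "The fosmid rescued defecation but not aggregation, leaving the cause of aggregation unresolved." Before mapping, repair the exp-1 lesion by CRISPR in this very strain. If aggregation disappears, it depended on exp-1. If it persists in sequence-confirmed repaired lines, you have another mutation worth mapping.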